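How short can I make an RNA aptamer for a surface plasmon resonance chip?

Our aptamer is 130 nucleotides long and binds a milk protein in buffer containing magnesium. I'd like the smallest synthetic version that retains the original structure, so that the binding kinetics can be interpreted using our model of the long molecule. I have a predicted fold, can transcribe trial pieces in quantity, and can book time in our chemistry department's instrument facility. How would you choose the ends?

Most people would follow the predicted fold, shave both ends until binding drops, and buy the last version that worked. But binding alone doesn't show that the original pairing survives, and that stopping rule assumes that everything shorter than a failure also fails.

The assumption is false for mouse AS-Uchl1 inverted SINE B2 RNA in the absence of magnesium. Its core loses native pairing with 30 nucleotides off each end, yet recovers it when the 3′ end is cut back further. That doesn't establish the same for an aptamer in magnesium, but if yours follows suit, you would stop well short of the minimum. Book some NMR time and do this:

1. Take a 1D imino proton spectrum of the long aptamer to get a signature of its base pairs. A useful starting condition is 298 K in 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O. Make the deciding comparisons in your magnesium-containing binding buffer.

2. Prepare pieces shortened by 10, 20, 30 and 40 nucleotides at both ends. Keep track of bases added for transcription or attachment.

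3. Compare each with the parent at identical buffer, temperature and concentration. Keep those that retain the core signals without gaining others.

4. Identify vanished signals by 2D imino NOESY, which traces neighbouring pairs, to distinguish pairs you removed from pairs you disturbed.

5. Check failures for dimers by dilution or native gel, then see whether heating and cooling helps.

6. Above all, go on past persistent failures. Change only the 5′ end or only the 3′ end, making both longer and shorter pieces. Where adjacent designs behave differently, fill the gap down to single nucleotides.

7. Confirm the winner by laying its NOESY over the parent's, and measure its binding separately.

This search isn't proven to outperform model-guided design, so include your predicted boundaries among the candidates. Put the shortest piece that both matches and binds on the chip.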